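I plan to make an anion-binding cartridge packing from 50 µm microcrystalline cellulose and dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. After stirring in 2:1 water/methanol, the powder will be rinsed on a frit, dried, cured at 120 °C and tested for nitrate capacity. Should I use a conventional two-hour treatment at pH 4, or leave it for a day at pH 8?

Think about what will be holding the coating on when you rinse. Anything still waiting for heat to anchor it is liable to be flushed out, and heating afterwards cannot bring it back.

For you, that would mean silane in the filtrate and a low nitrate capacity, which you might blame on the powder's small surface area. Cellulose nanofibrils rinsed before curing keep almost none of this silane at pH 4, probably because it has yet to condense. Your coarser material may behave similarly, though that needs checking.

I would take the day at pH 8, which makes nanofibrils durably cationic through washing. Hydrolyse the silane at that pH for two hours, combine it with the powder, readjust and stir for 24 hours unheated. The fibril dose is about 60 mmol per gram, and lower doses are untested. Look under the microscope for aggregates around 10 µm, since these form in the fibril preparation and could clog your frit. Before packing cartridges, wash a sample with ethanol and compare it with untreated powder. Retained silane should give added infrared absorption near 2850 and 1467 cm⁻¹.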